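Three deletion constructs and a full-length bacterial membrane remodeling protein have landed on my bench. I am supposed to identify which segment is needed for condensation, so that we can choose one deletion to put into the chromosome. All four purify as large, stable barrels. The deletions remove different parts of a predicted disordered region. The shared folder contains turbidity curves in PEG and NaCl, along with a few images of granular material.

I can't choose a deletion from these curves. Barrels and their aggregates both scatter light, and the segments I am comparing may be tied up within the barrel wall. I could end up ranking how readily barrels clump, and we would build the wrong strain.

First I need the full-length subunits to make droplets. I'll measure particle size and circular dichroism across a urea series for every construct, then select the lowest common concentration that dissociates all four while leaving their cores folded. Without such a window, this comparison won't work.

Each protein gets urea ahead of the crowder and salt. To keep it dissociated, the PEG solution must contain (target urea − f × premix urea)/(1 − f), where f is the premix's share of the volume. Microscopy will tell me the lowest protein concentration giving droplets.

Because urea itself discourages condensation, a mildly impaired deletion could look completely inactive. I'll therefore repeat the comparison without urea in an assembly-defective background, and recommend a deletion only if it impairs droplet formation there too.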